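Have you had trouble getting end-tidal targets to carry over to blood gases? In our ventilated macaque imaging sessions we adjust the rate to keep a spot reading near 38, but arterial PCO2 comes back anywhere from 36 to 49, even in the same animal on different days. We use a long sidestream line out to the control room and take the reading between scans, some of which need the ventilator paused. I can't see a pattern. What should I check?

My first suspect is the timing of your spot reading. Ordinary breaths read several mm Hg below arterial, but a long inspiratory pause can briefly erase that gap, probably as alveolar gas mixes. The same 38 could then mean quite different arterial values. This is uncertain in macaques and with expiratory pauses, so compare readings just before and after yours. Log continuously, and pair gases with a one-minute average after at least five minutes of uninterrupted ventilation, or ten after a rate change.

If scatter remains, check these:

- Long lines blur small, fast breaths and leaks dilute them, hiding high arterial values. Look for a proper plateau, and compare against a short line outside the magnet room. If they differ, replace the line and trap and sample at the tracheal tube.
- The true gap shifts with blood pressure, position and atelectasis, so keep these and temperature consistent.

Take an early gas each session and set that day's end-tidal target from it.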